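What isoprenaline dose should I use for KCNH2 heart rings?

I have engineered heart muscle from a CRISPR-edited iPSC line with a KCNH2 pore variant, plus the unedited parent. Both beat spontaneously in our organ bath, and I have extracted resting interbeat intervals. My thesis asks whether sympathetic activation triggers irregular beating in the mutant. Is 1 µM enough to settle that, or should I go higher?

KCNH2 works in sympathetic neurons too, and variants can make them fire excessively. No isoprenaline dose reproduces that. The drug can even regularize mutant tissue in which nerve activation provokes irregular, propranolol-resistant beating.

Grow sympathetic organoids from your edited line and let them fuse with the rings for six weeks. Add 100 nM atropine to block cholinergic effects, followed by 30 µM nicotine. Compare interval standard deviation in the first 30 seconds against baseline and innervated parental controls. Evidence spans few variants, so also put mutant neurons on parental muscle to test their contribution.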